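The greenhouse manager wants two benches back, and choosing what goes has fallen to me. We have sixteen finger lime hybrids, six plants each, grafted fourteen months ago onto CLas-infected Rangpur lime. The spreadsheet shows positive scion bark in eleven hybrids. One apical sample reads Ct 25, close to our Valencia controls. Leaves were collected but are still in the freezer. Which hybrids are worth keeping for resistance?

Those frozen leaves come first, because bark cannot make this decision. The Rangpur probably keeps supplying the scion's phloem with bacteria, and dead ones amplify too. Even that Ct 25 tip could belong to a plant with clean leaves and noninfectious budwood.

I'll run the midribs, calling Ct up to 34 positive, 34–36 suspect and above 36 negative, and confirm each rootstock on the same scale. Leaf and flush sampling should continue through year two.

Next I need healthy sweet oranges to receive two 3–5 cm apical pieces from each candidate. I should graft soon, before the rootstocks decline. Recipients get tip-pruned after three months and leaf-tested at 12 and 24 months. My last step will be cutting the donors to 5 cm above the union and testing new leaves after 30 days, since regrowth pulls bacteria upward. Valencia gets identical treatment.

Bench space can come from hybrids with repeatable leaf infection or Valencia-like transmission. If Valencia turns positive and a hybrid's only positives are stems, I'll record "apparently resistant, with bacterial DNA in stems" and keep watching it.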